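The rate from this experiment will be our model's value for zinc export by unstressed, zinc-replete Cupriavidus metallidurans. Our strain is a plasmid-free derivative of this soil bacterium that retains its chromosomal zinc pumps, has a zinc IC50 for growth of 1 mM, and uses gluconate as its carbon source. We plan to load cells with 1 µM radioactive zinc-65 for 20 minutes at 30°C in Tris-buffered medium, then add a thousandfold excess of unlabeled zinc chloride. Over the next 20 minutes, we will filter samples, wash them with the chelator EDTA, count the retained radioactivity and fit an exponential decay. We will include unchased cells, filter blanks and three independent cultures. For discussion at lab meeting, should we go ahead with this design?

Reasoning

Radioactivity on each filter measures the zinc-65 that cells retain after an EDTA wash. Surface-bound zinc could masquerade as an exported pool, but the chelator should strip most of it, and the blanks cover binding to the filter. Growth should not mimic export either, because division leaves the total label in a fixed volume of culture unchanged. I can therefore reasonably read falling counts as zinc leaving cells.

What matters next is the state of those cells while it leaves. A thousandfold excess over 1 µM is 1 mM, exactly this strain's IC50 for growth. The chase is meant only to stop label from re-entering, yet it also delivers enough zinc to halve growth. Tris and gluconate bind some zinc, but they would also do so in a growth test in comparable medium, so I cannot count on them to provide a safety margin.

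Could 20 minutes be too short for this to matter? I doubt it. Incoming zinc can displace label from cellular binding sites and feed existing pumps almost immediately, and bacteria can induce exporters within minutes. Losing the plasmids does not remove that response, since chromosomal pumps such as ZntA remain. Unlabeled zinc could also compete with the tracer for export, so I cannot even be sure of the direction of the bias, let alone correct for it.

The controls would not rescue the number. Unchased cells keep taking up label, so they do not reveal basal export, and three cultures could agree closely on a smooth exponential that describes zinc shock.

I would not go ahead with this chase, because the risk of giving the model a stressed-cell rate is high. Instead, grow and load the cells at one nontoxic, zinc-replete concentration, then quickly filter and resuspend them in warm, otherwise identical medium containing that same concentration of unlabeled zinc. Use enough volume to keep recapture of released label negligible. The isotope then changes while the cells' zinc supply stays constant.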